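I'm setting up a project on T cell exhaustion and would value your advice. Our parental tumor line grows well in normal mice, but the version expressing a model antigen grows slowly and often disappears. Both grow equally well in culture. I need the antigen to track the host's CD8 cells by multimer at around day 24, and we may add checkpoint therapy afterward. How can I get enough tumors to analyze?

Remove CD8 cells briefly, even though you intend to measure them. Their early attack probably explains your losses, and injecting more cells leaves that attack intact.

On day 0, give 2.5–5 million cells subcutaneously and a single 200 µg intraperitoneal dose of anti-CD8, such as clone 2.43. Complete take is possible, but the evidence rests on one model, so begin with an isotype-controlled pilot.

Bleed after a few days and then weekly, staining with a noncompeting antibody. Expect recovery near week three, with a rich CD8 infiltrate carrying exhaustion markers, probably sustained by continuing antigen supply. If recovery lags, postpone harvest within humane endpoints. Pair your multimer with PD-1, CD39, LAG-3 and TIGIT, and measure peptide-stimulated interferon gamma, because markers cannot establish dysfunction.

When you add therapy, give it to undepleted mice too, and compare responses and CD103 on multimer-positive cells. Even a short interruption of immunity at implantation can abolish cures by anti-CTLA4 with radiation. That combination has not been tested starting three weeks after anti-CD8, so your controls must settle it.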